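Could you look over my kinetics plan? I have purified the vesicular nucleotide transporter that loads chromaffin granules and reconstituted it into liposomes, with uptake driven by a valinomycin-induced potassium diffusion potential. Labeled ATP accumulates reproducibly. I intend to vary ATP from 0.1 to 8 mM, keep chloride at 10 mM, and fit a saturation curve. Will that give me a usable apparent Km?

Yes, a single chloride concentration is appropriate here. It causes trouble in granule membrane vesicles energized by the V-ATPase, where excess chloride suppresses uptake and the optimum moves upward with ATP. Your purified transporter runs on a diffusion potential, and that system shows no clear inhibition at high chloride. You therefore have no such peak to track.

Begin with time courses at the lowest and highest ATP concentrations, and pick a sampling time within the linear phase of both. Keep the potassium gradient and valinomycin dose identical across tubes, allowing for any potassium in the ATP stock. Run about eight ATP concentrations in replicate, and subtract matched blanks made with protein-free liposomes. Include tubes without valinomycin to confirm dependence on the potential.

Convert counts to rates using each tube's specific activity, then fit v = Vmax × [ATP] / (Km + [ATP]) by nonlinear regression. Check that the upper points approach a plateau, and report the apparent Km with its confidence interval and your buffer composition.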